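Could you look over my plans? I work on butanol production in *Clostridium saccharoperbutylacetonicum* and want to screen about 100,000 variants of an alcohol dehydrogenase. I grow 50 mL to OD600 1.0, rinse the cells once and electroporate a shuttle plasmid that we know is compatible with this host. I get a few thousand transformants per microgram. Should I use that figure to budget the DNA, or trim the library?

A budget based on that figure could greatly overstate the DNA you need, because it treats the performance of a dense culture as your organism's limit. In *C. acetobutylicum*, preparations centered on a much earlier harvest can improve yield by orders of magnitude. The support is slim, other groups' experience is mixed, and your species may differ, so run a pilot before trimming anything.

Inoculate from an actively growing starter and collect 250 mL at OD600 0.2–0.25. The fivefold volume makes up for the sparse culture. Also collect smaller volumes at about 0.5 and 1.0. Wash each twice in ice-cold anaerobic electroporation buffer. Resuspend the youngest in 1.25 mL, which is its culture volume divided by 200, and adjust the others to the same cell concentration.

Keep your own DNA preparation and pulse settings. Give every sample an identical recovery, such as four hours, because longer outgrowth alone can raise counts. Plate tenfold dilutions and calculate colonies ÷ (micrograms × fraction plated). Budget from whichever density wins on repeat, leaving a margin for sibling clones.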